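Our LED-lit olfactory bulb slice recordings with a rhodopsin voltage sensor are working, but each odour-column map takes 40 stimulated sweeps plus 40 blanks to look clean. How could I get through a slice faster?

The easiest saving is to cut most of the blanks. Bleaching is usually smooth and repeatable, so try one blank per four or five stimulated sweeps, then fit a smooth curve to their average and subtract that. The smoothing matters, because subtracting a few raw blanks adds noise. Subtracting 40 raw blanks from 40 responses doubles the variance, so if shot noise dominates, about 20 to 25 stimulated sweeps plus five smoothed blanks could match your present maps.

Keep those few blanks in every field, even if your sensor is known as photostable. With Archon1, LED-lit tissue can fade by several percent in a few seconds, more than the response itself, possibly because of fading autofluorescence. Your sensor may differ, so check that the fitted curve flattens blanks left out of the fit, and add more if the residual approaches your weakest columns' signal.

You can test this on existing data. Rebuild maps from 10, 20 and 30 sweeps, and compare column positions and widths between independent subsets. While there, bin to about 10 to 20 microns per pixel and average frames across the response instead of taking the peak frame. Both cost little if you only need to locate columns.

Next, collect more photons, since doubling them halves the sweeps needed when shot noise is the limit. Use the highest numerical aperture that covers the field, check that the LED and filters suit the sensor, and raise the intensity while watching for saturation, drift and rundown. Illuminate only around each sweep, allowing a consistent settling period. If yours is a dim Archon or QuasAr type, light is probably the main limitation, and a red laser or a brighter sensor such as Ace-mNeon or Voltron would be the longer-term fix.

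Before buying anything, compare baseline noise at full and half intensity. Fractional noise should rise about 1.4-fold at half power if it is shot noise, and nearer twofold if it is camera read noise. More light helps in both cases. If it barely changes, look for perfusion ripples, vibration or LED fluctuations, or for spontaneous activity in the bulb.

Finally, put the waiting time to use. Take blanks during the recovery interval between stimuli, and if you map several independent glomeruli, alternate between two electrodes. Shorten the interval itself only as far as the tenth response still matches the first.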